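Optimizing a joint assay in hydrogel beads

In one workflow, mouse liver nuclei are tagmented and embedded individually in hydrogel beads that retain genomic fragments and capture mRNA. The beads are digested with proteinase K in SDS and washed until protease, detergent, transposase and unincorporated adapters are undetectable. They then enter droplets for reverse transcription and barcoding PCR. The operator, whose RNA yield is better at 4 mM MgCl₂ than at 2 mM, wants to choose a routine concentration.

Use 4 mM MgCl₂ and proceed with ordinary quality control. Sequence libraries from the same bead batch to equal depth, confirm the improvement in RNA UMIs per nucleus, and review ATAC complexity and the fraction of reads in peaks, as after any buffer change. Fill the transposition gaps before the first denaturation. Revisit magnesium if the nucleotide concentration changes, because nucleotides bind it.

More caution is needed when tagmented nuclei reach the droplet after only an EDTA stop and a couple of washes. Higher magnesium then tends to improve RNA while shifting ATAC reads away from peaks, apparently because surviving Tn5 cuts DNA exposed by lysis and free adapters prime unwanted products. Such reactions benefit from decoy DNA and a 3′-blocked oligonucleotide complementary to the adapter.

In the bead workflow, digestion and washing have already removed both the enzyme and the free adapters. Magnesium cannot reactivate a protein that is gone, and a blocker would have no loose adapter to capture. Neither additive is called for, and the operator can adopt the concentration that the titration favors.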